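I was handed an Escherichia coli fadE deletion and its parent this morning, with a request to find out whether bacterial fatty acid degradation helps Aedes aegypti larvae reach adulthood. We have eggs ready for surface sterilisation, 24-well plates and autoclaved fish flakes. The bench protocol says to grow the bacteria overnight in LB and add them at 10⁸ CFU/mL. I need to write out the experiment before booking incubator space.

What would equal emergence mean under that protocol? Very little about the pathway. I would be adding a large mass of cells built from LB, and the larvae could probably get nutrients from them whether or not the bacteria can degrade the fat in the flakes. More wells or finer timing would leave that unchanged. I need a condition where the bacteria must make their biomass from the food, so dose is the first thing to vary.

1. I will wash both strains and set each up at about 10³ and 10⁸ CFU/mL on the same day, plating to confirm what went in. Uninoculated wells go alongside, and every well gets the same ration.
2. I must know that the parent reliably produces adults from 10³. If it fails, I will work upwards to the smallest inoculum that succeeds.
3. Each sterile first instar gets its own well. I will check daily for 14 days, keeping adults, stalled larvae and deaths separate, and book space for five independent replicates.
4. I need spare wells for viable counts, from water at several times and from fourth instars. Without those, especially at 10³, I could mistake a mutant that simply grows or colonises badly for one that fails to supply something.
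5. My analysis will be a binomial mixed model, `adult ~ strain * dose + (1 | replicate)`, with mutant against parent at each dose and corrected P values.

Fewer adults at 10³ with normal counts would point to a metabolic contribution, and recovery at 10⁸ would indicate masking. I would then put fadE back to confirm it. If the strains match, I will write "dispensable" only if the low-dose confidence interval excludes a meaningful loss, naming the dose and diet.

I should keep the explanation tentative. Nutrient carryover is an inference, and the dose at which masking begins is unknown.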